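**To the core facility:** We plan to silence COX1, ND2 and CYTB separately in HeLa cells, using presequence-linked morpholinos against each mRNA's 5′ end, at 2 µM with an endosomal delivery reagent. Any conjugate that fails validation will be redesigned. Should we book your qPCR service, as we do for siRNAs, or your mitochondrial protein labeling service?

**Reply:** Your reagents act on the reading of a message, whereas qPCR counts its copies. An unread message may dwindle or persist, so its abundance is an unreliable guide to whether reading has stopped.

Your panel could be especially deceptive. Although morpholinos don't cleave RNA, blocking COX1 can quickly and markedly lower its mRNA in human cells. Other transcripts need not follow. COX1 would then look like proof that qPCR works for validation, and you might discard two good conjugates. Nor is the COX1 drop guaranteed: impaired translation is its proposed cause, but labs get inconsistent RNA responses to ribosome inhibitors.

Book the labeling. We will suppress cytosolic translation with emetine and examine each newly made protein. COX1 synthesis should drop within three hours. Also save RNA from a few hours through 48 hours, and check each target against nuclear and untargeted mitochondrial references to learn how it responds. Keep any conjugate that selectively stops synthesis, even if its RNA never moves.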